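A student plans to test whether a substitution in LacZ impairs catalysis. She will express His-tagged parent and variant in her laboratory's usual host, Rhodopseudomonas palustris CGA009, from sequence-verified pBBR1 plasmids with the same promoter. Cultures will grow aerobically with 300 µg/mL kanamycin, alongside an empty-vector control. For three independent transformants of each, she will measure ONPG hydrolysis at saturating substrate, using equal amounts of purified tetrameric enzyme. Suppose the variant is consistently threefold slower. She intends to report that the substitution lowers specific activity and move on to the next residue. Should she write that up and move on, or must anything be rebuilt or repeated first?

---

Could something other than the substitution make the variant threefold slower? I start with the host. Differences in expression or plasmid copy number would matter in lysates. She is comparing equal amounts of purified enzyme, so they drop out. Host activity against ONPG is covered by purification and the empty-vector control.

What about the kanamycin? Aminoglycosides can cause mistranslation, and 300 µg/mL sounds high. But this organism is naturally fairly tolerant, and such doses are ordinary for it. The plasmid confers resistance, and both proteins are made under the same selection. I see no good route to a consistent threefold loss in only one.

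Does the His tag do anything besides bind the column? It can carry metal, and LacZ needs magnesium and responds to monovalent cations. The termini also lie near subunit contacts. However, both proteins have the same tag, and she is comparing tetramers. Stray metal or imidazole would have to follow the variant through three independent preparations. That seems unlikely. If the substitution itself weakens magnesium binding, that is still a real effect under her assay conditions.

Could a second mutation be responsible? The plasmids are sequence-verified, and independent transformants make a chance change in one culture a poor explanation. Could weaker substrate binding account for it? Saturating ONPG makes that small.

Does her claim outrun the measurement? No. She is reporting lower specific activity, which is what she measured. She isn't naming a catalytic step or claiming the same effect on lactose.

I am confident the result would support her statement. She should write it up as a threefold reduction in specific activity on ONPG and move to the next residue. Nothing needs rebuilding or repeating.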